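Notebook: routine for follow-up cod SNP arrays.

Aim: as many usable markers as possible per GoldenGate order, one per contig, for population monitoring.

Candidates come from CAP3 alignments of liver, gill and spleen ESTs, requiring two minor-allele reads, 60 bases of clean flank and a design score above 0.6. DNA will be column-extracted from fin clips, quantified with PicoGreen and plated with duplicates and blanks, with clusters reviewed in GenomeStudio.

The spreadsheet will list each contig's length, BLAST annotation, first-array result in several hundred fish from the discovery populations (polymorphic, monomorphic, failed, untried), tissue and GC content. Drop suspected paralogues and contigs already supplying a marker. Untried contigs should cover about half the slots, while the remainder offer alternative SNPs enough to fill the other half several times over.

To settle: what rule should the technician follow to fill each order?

Half of each order has to come from contigs that have already disappointed us, so we need to ask which disappointments are likely to repeat. Untried contigs carry no bad news and can go first. Tissue and annotation are only indirect guides to success, GC content is largely covered by the design score, and suspected paralogues are already gone.

A monomorphic contig looks tempting because its assay worked. However, we tested several hundred fish from the discovery populations, so we are unlikely to have missed a usefully common allele. More probably, the two minor-allele reads reflected sequence errors, misassembly or a very rare variant. Other candidates in that contig come from the same alignment, often from those same reads, so we risk buying another working assay with nothing to measure.

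A failed assay says little about whether the variation was real. We design on spliced transcripts but genotype genomic DNA, so sixty clean EST bases can conceal an intron that splits an oligo site or separates the oligos too far for extension and ligation. The design score cannot see that from transcript sequence. This fault is local, as is an unnoticed variant under an oligo, and a SNP elsewhere may escape it. The catch is that a nearby SNP can share the junction, while a distant one can hit another. Aligning the flanks to the cod genome addresses both possibilities. Poor DNA is a weaker explanation because it would spoil many markers in the same fish.

So let's add one filter, rejecting candidates whose assay footprint crosses a splice junction, and use one ordering rule. The technician takes untried contigs first, then failed contigs using the best-scoring SNP clear of the old footprint, and monomorphic contigs only if slots remain, always taking one SNP per contig. I'm confident that hidden introns are a real risk, and moderately sure that failed contigs, screened this way, will outperform monomorphic ones.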